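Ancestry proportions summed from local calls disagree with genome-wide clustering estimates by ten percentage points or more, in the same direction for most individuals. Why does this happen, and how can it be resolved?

A consistent offset points to systematic bias, most often because the two methods define the ancestries differently. Either could be wrong. I would consider these causes in order:

1. The references differ or represent the sources poorly. Unsupervised clusters can follow drift or relatedness, while local methods usually treat references as pure. Remove relatives and admixed references, then run supervised clustering on pruned SNPs with the same panel.
2. The summation is biased. Discarding uncertain calls tends to remove short, minority ancestry tracts. Average posterior dosages over the same autosomal SNPs used for clustering.
3. The panels are unbalanced. Local callers can favour the larger one, so downsample to similar sizes.
4. The local model is misspecified. Assuming admixture is too recent smooths away short tracts. Check the map units, then try halving and doubling the generation count.

Recalculate the sums first, since that needs no rerun. Next, run held-out reference individuals through both methods, expecting nearly 100% of their own ancestry. If the gap remains unexplained, splice held-out haplotypes into mixtures of known proportions and favour the method that recovers them.

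Those simulations cannot reveal a poor proxy for the true source, so cross-check with qpAdm or an f4 ratio if you have suitable outgroups. If disagreement persists, report both estimates and test whether your conclusions hold under each.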